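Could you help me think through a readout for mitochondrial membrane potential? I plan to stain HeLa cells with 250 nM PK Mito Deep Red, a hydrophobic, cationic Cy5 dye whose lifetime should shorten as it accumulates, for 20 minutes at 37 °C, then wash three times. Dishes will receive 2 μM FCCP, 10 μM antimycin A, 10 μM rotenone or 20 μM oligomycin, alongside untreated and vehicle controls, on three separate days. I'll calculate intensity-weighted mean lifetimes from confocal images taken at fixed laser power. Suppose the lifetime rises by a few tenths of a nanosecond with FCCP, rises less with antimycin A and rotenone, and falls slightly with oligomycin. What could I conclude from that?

You could conclude that lifetime reports relative mitochondrial membrane potential in these cells, provided the shifts from vehicle repeat across the three days. FCCP depolarizes most, antimycin A and rotenone depolarize partly, and oligomycin slightly hyperpolarizes.

FCCP collapses the proton gradient, so the dye becomes less concentrated and self-quenches less. Antimycin A and rotenone inhibit respiratory proton pumping, but ATP synthase can run backward on glycolytic ATP and sustain some potential. Oligomycin blocks proton return through the synthase, raising the potential and shortening the lifetime.

Could dye in other membranes explain the shifts? It would have to supply a substantial share of the photons, yet a potential of 150 to 180 mV favors mitochondrial uptake of a cation by roughly several hundred to a thousandfold, and you wash the cells and weight by intensity. Dye elsewhere would also have little reason to respond in opposite directions to oligomycin and respiratory inhibitors. You can report the shifts as mitochondrial, in nanoseconds relative to vehicle, since millivolts would require a calibration.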